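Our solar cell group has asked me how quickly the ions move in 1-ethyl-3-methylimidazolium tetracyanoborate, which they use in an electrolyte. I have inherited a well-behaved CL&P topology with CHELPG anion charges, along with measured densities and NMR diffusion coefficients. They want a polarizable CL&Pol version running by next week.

I can't trust those charges merely because they worked without Drudes. Once polarizable, CHELPG tetracyanoborate can cluster, leaving diffusion some four to seven times too slow. I'll get atomic dipole moment corrected Hirshfeld (ADCH) charges from Multiwfn, symmetrize them with a total of −1, and insert them before generating Drudes. Only cation–anion Lennard-Jones well depths get scaled, or I risk an underdense, overly mobile liquid.

Support for this is limited to phosphonium salts. For my imidazolium, I'll run both charge sets, look for growing anion–anion contacts, and judge each against our density and NMR data.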